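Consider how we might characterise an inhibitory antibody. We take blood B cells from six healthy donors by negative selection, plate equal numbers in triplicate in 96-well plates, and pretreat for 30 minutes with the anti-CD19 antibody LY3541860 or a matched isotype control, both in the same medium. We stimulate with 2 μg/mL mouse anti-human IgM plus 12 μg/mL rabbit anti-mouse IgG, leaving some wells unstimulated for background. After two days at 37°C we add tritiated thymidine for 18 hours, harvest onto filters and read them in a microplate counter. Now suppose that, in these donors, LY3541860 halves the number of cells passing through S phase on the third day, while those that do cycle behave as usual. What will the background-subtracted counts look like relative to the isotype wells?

The label has to enter a cell, be phosphorylated by thymidine kinase, join new DNA and stay on the filter. Free thymidine and its soluble nucleotides wash through, while resting cells incorporate very little. Your counts therefore reflect the number of cells making DNA during the pulse, multiplied by the incorporation per cell.

The antibody could in principle alter thymidine transport or the internal nucleotide pool, changing counts without changing proliferation. To hide a halving, though, it would have to double the labelling of each cycling cell. You have specified that those cells behave normally, and nothing about binding CD19 suggests such an effect. Exhaustion of the label could also compress the difference, but a microwell of primary B cells stimulated through IgM alone usually incorporates only a small fraction of it. Harvesting and counting efficiency should be the same in both groups.

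Background subtraction makes a small arithmetic difference. If the isotype wells give an illustrative 10,000 counts and unstimulated wells give 300, halving the total leaves 4,700 against 9,700, or 48%. If the background is unaffected by the antibody and only the stimulated component halves, you get 50%. This distinction would matter only in a donor who barely responded.

You should see background-subtracted counts of about half the isotype value, meaning roughly 50% inhibition. Absolute counts may vary considerably between donors, but the ratio within each donor should faithfully reflect the halving of cells passing through S phase.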